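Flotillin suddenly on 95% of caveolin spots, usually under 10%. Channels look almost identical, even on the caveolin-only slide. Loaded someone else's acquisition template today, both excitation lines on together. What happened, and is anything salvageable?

This is almost certainly crosstalk from the template. With both excitation lines on together, emission from the caveolin dye is collected in the flotillin channel. The caveolin-only slide gives it away, because it has no flotillin label to detect.

Reload your own settings, ideally from the metadata of a good image, and excite sequentially by line, with each detector active only for its own laser. Check the detection windows and gates too, since the template may have changed those. Then reimage the caveolin-only slide, where the flotillin channel should drop to background. If it doesn't, check that both channels aren't assigned to the same detector, then try an older single-stained slide to rule out a staining mix-up.

Your slides should be fine, so reimaging fresh fields is the best rescue. Today's caveolin channel may still be usable for counts if a flotillin-only slide, imaged with the same template, shows negligible signal in it.

I wouldn't report colocalization from today's files. If the samples are irreplaceable, try linear unmixing with both single-stained controls acquired under today's exact settings. It needs unsaturated images and will struggle with channels this similar, especially when the true overlap is under 10%.

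Save a copy of the borrowed template for those controls before switching back, and start future sessions with a quick look at a single-stained slide.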